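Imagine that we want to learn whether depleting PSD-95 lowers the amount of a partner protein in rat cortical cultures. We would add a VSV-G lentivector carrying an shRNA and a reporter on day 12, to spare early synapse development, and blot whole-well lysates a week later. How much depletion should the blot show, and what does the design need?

A lysate pools all neurons. If a fraction f is transduced and each loses a fraction k of its protein, then, assuming equal starting amounts, the remaining signal is (1 − f) + f(1 − k) = 1 − fk.

Visible depletion therefore cannot exceed f, however good the hairpin. Supposing f is 0.4 and k is 0.9, the band falls only 36%, and a partner's response could be missed.

So we must raise f, which hyaluronidase does. At this age and a multiplicity of infection of 30, 30 U/mL adds roughly 0.2, making our hypothetical drop 54%. We cannot keep increasing the dose: 10–30 U/mL alone causes no detectable excess death, but much more kills cells.

The calculation also assumes that the enzyme leaves baseline protein levels alone, which needs checking. Give sister wells control-hairpin vector with 0, 10 or 30 U/mL of fresh bovine testicular hyaluronidase (Type I-S) for at least two days. Measure death three days after addition, then neuron survival, f and both proteins at seven. Use the lowest dose that raises f usefully in both hairpin groups, and reject any that costs neurons or moves the control bands.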